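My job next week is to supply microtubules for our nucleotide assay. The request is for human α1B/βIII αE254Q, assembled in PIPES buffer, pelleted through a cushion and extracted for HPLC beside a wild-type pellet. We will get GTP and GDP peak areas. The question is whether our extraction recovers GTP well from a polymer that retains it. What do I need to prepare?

I should think about whether Q alone will do. I know it assembles abnormally, with faster elongation, almost threefold faster nucleation and extra curvature when EB3 is around. If I were modeling how a normal cap grows, I would dilute it to 20% with αE254N.

But these microtubules are going straight into an extraction, and the readout is nucleotide content. Nobody will infer a rate or a shape from them. I need a lattice that keeps its GTP and survives handling, and pure Q gives me that. A second mutant would cost a purification without improving the answer.

My effort belongs in the pelleting. I need to keep the samples warm, remove the supernatant thoroughly and rinse so that free GTP doesn't carry over. I'll measure protein in each pellet to express recovery per dimer, remembering that wild type also holds one nonexchangeable GTP on α-tubulin.

I'll assemble pure αE254Q with 1 mM GTP, as requested, and hand over the two pellets.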